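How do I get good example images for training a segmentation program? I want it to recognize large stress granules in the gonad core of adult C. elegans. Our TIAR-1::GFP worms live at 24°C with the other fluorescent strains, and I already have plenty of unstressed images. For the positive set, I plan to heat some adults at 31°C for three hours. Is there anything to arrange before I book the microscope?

**Best answer:** Grow a fresh batch at 20°C from hatching, and use it for both image sets. Warm culture helps keep germline transgenes expressed, but rearing at 24°C nearly eliminates large core granules after heat shock. Expect them in fewer than one in ten of your current worms, versus most worms raised at 20°C. Oocyte granules and heat-shock reporter induction persist, so neither would warn you that your positive set lacks its target. The evidence comes from one laboratory, so look at heated worms from both temperatures before you start annotating.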